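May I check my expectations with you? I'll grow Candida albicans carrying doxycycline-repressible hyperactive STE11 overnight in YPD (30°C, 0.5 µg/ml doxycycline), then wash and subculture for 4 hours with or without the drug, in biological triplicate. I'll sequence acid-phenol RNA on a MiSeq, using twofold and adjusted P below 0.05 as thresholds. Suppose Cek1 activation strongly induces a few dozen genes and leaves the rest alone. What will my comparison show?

I'll follow the signal from the switch onward. Overnight doxycycline keeps the allele repressed, and washing plus subculture dilutes the drug. Some will remain inside cells and could delay induction, but starting from only 0.5 µg/ml, with a few doublings in four hours, there should be time to make Ste11, activate Cek1 and accumulate target transcripts.

The cultures also differ in drug exposure, so could I be seeing a response to doxycycline removal? It can chelate iron and affect mitochondria, but those effects mainly matter at tens of micrograms per millilitre. This dose in rich YPD is unlikely to move many genes twofold. The parental strain with and without drug would confirm that, though I wouldn't expect it to change the picture.

Acid phenol should recover RNA similarly from both conditions. Most of it will be ribosomal, which routine poly(A) selection leaves behind. A MiSeq run then gives roughly two to four million reads per library, enough for strong induction among about 6,000 genes, although very scarce transcripts may be missed. A few dozen induced genes won't disturb standard median-based normalization.

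I'd therefore expect a lopsided comparison, with a few dozen genes more than twofold higher without doxycycline at adjusted P below 0.05, few or none lower, and the rest near zero log fold change. STE11 itself should also rise, since reads from the induced allele count towards that gene, giving you a built-in check that the switch worked.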